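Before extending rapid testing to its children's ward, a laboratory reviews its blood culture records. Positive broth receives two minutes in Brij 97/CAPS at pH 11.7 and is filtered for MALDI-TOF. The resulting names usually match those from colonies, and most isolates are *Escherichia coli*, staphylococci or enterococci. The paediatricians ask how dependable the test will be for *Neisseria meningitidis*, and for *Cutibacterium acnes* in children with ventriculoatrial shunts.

Quoting the overall success rate could badly overstate performance for both organisms. That rate is a weighted average:

Overall success = Σ (species' share of bottles × species' success rate).

A rare species therefore barely changes the total even when it always fails.

Each species' success depends in turn on protein reaching the target. The filter holds intact cells and passes dissolved protein, so:

Signal ∝ starting cells × fraction retained × fraction transferred × extraction efficiency.

Formic acid improves only the last factor. If retention is almost zero, the product stays almost zero. This is the reported fate of *C. acnes*, and often of meningococci, which are thought to lyse in the buffer. Since thin-walled *E. coli* does well while thick-walled *C. acnes* can vanish, retention has to be established species by species. The mechanism is poorly documented and results conflict between laboratories, which makes these local measurements necessary.

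1. Establish that colonies of each target identify, removing the library as an explanation.
2. Seed each into bottles with blood, including an *E. coli* control. Keep meningococcal work in a biosafety cabinet.
3. To 1 mL of positive broth, add 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times, allow two minutes at room temperature, filter and wash three times. Spot twice, adding 0.5 µL of formic acid and, once dry, 1 µL of matrix.
4. Calculate correct identifications divided by attempts for each species.
5. For consistent failures, isolate the retention term. Filter equal blood-free portions treated with buffer or saline, compare spectra, and count retained cells microscopically, as viability is irrelevant. Relative recovery equals the buffer count divided by the saline count.
6. For scattered failures, examine transfer and washing. Residual haemoglobin appears near 15, 7.5 and 3.7 kDa.

Failure confined to the buffer portion requires another validated preparation, since longer exposure cannot increase the number of intact cells. Retain subcultures throughout, and tell the ward to expect *C. acnes* results from untreated broth plated anaerobically.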